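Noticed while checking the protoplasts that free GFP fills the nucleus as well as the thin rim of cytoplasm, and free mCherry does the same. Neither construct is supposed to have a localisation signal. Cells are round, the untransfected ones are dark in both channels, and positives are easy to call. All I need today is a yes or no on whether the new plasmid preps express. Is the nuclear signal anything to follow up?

No, the nuclear signal is normal, and yes, your preps express. Free GFP and mCherry are each about 27 kDa, small enough to diffuse through nuclear pores without a localisation signal. The nucleus often looks especially bright because it is a solid volume, while the vacuole squeezes the cytoplasm into a thin rim. Your dark untransfected cells rule out autofluorescence.

Save an image of each prep and the untransfected control at the same settings, and go ahead and use the plasmids. Those images will also make a handy free-protein reference if you localise fusions later.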